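When you test whether an angiopoietin activates TIE2, a weak phosphotyrosine blot is usually taken to mean that the ligand is inactive or species-restricted. Yet mouse Angpt4 gives a relatively low signal on blots of immunoprecipitated TIE2 and still raises the ratio of phosphorylated to total TIE2 at cell-cell junctions. This holds after one hour in human umbilical vein endothelial cells (HUVECs) transduced with human TIE2. Whether the mismatch extends to other ligands, endogenous TIE2, or other doses and times isn't established.

After Angpt4 stimulation, you see spots of phosphorylated TIE2 at junctions against a background of unphosphorylated receptor. On non-reducing gels, Angpt4 runs as monomers, dimers and some larger complexes, whereas human ANGPT4 runs as dimers and higher multimers. One possible reason for the weak blot is that a poorly oligomerized ligand activates only a small junctional pool, which is diluted when you average over all TIE2. However, the ligand's sequence or preparation could also explain its weakness, and different antibodies could explain the gap between assays.

Whatever the cause, measure junctional phosphorylation before calling a ligand inactive. This detects Angpt4 activity in the same cell system in which the blot reads low.

1. Treat confluent TIE2-transduced HUVECs with 500 ng/ml ligand for one hour, alongside unstimulated and ANGPT1 controls.
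2. Stain for total TIE2 and phospho-Tyr992 TIE2.
3. On confocal images, outline a few hundred junctions per condition from randomly selected cells across repeat experiments. Compare their ratio of phosphorylated to total TIE2 with that of unstimulated cells.
4. Blot parallel cultures with the same phospho-Tyr992 antibody to learn whether a matched blot would suffice.

For functional confirmation, start with HUVEC spheroids in fibrin, given 500 ng/ml ligand for 24 hours. Omit aprotinin, which suppresses the response. This indirect readout takes about two days and needs no TIE2 overexpression. Mouse Angpt4 enlarges the spheroids' lumens, somewhat less than human ANGPT4 does. The assay is working if ANGPT1 enlarges lumens relative to unstimulated spheroids. Attribute your ligand's effect to TIE2 only if TIE2 knockdown suppresses it.

The usual blot is still right for ligands that give a clear signal, such as ANGPT1 and human ANGPT4. Weak binding alone is no reason to abandon it, because human ANGPT4 binds TIE2 as weakly as mouse Angpt4 does.

If both your blot and your junctional stain are positive, keep blotting. If only the junctions are positive, use imaging. If neither is positive while ANGPT1 works, run the spheroid assay before calling the ligand inactive in HUVECs, and test cells from its own species before calling it species-restricted.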